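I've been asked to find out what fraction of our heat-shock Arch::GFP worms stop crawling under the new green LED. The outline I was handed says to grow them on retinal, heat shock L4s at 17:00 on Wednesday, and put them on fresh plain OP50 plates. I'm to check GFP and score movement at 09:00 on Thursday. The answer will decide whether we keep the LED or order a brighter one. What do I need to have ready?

I need a second set of retinal plates. Worms that come off retinal at induction don't become paralysed in the light, despite having grown up on it, so this outline would have me blaming the LED whatever its power. The GFP check would pass, since Arch is expressed without retinal too.

I'll seed the recovery plates with bacteria containing 500 µM retinal. Scoring at 09:00 is 16 hours after induction, inside the 12–24 hour window, and with adequate light I should see around 90% stop. I'll include about 15 induced worms that never had retinal, to see what the lamp alone does.

If anyone insists on plain plates, the move should wait until 17:00 on Thursday, with scoring within a day. Either retinal already bound to Arch stays put by then, or the extra day of feeding lays down a reserve. I'd want that schedule compared with continuous feeding in our own line first.

Nothing here requires plain plates, so the worms will stay on retinal until I score them.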